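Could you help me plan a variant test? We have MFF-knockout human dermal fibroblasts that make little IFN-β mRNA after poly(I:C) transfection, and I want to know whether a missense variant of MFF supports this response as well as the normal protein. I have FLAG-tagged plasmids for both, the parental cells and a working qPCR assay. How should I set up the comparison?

Most people would first select a stable line for each construct, but that could disable your positive control. Stably expressed wild-type Mff can become excessively phosphorylated at its AMPK site, favoring fission over MAVS signaling. Both constructs could then look inactive despite good expression. The evidence is limited to mouse fibroblasts, so check it in your cells.

1. Align your human isoform with mouse Mff to find the equivalent of serine 146.
2. Transiently lipofect each construct, starting at 1.25 µg per well of a six-well plate. Give parental and knockout controls equal empty vector, and include unstimulated wells.
3. After about 24 hours, transfect well-fed cells with 1 µg/mL low-molecular-weight poly(I:C). Measure IFN-β mRNA about eight hours later.
4. Blot parallel wells and compare the ratio of phosphorylated to total MFF with the parental ratio. Neither a FLAG band nor shorter mitochondria can replace this check.

Interpret the variant only once normal MFF rescues. If you need stable lines, include the S146A equivalent, remembering that it largely escapes AMPK regulation.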